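At the slow flow used to grow a biofilm, loose clumps of bacteria can rest on the chamber floor without sticking. A stain counts them anyway, exaggerating attachment, unless a faster flush removes them first. Any total overstates what belongs to a structure when it also includes material that is simply nearby.

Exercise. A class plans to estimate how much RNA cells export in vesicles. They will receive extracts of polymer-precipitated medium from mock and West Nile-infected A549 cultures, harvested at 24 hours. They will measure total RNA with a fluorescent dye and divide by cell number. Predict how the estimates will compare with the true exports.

Solution. The dye corresponds to the stain, and virions to the loose clumps. They precipitate with vesicles and add their RNA, so the infected estimate carries an extra upward bias of unknown size. The class could wrongly conclude that infection increases vesicle export.

Rinsing will not separate these particles, but heat disrupts the virions while vesicles survive. Staff should add RNase A to both clarified media at 1 U/mL, without detergent, and incubate at 56°C for an hour. Heat alone leaves traces of viral RNA. They should then spin at 3,000 × g for 15 minutes, precipitate the supernatant, and confirm negative viral RT-PCR. Because some cargo may be lost, report the result as RNA surviving treatment.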